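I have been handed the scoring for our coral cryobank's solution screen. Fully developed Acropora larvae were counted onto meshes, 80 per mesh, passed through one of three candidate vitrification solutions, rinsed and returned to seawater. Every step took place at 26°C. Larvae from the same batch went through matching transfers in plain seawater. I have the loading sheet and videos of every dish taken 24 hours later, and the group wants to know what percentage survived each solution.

The main job is to count the properly swimming larvae in each dish and divide by the number loaded. That works as long as each swimmer is one original larva, so I should think about whether that holds.

It can fail after vitrification and warming, when larvae can apparently crack into pieces that look and swim like small, normal larvae. One animal may then be counted several times, and I would need to compare body volumes with untreated controls before calling the count survival. But these meshes stayed at 26°C throughout. The larvae met the solutions without ever being cooled or warmed, so that source of cracking is absent and the ordinary percentage will do.

Here is what I will do.

1. I will match each video to its mesh and take the starting number, N, from the loading sheet.

2. I will count as S the larvae that have a normal shape and swim forward. Any that lie still, spin in place or are misshapen stay out of the count, even if their cilia beat. The 24-hour videos suit this, since injured larvae can move for a few hours and then die overnight.

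3. I will calculate survival as 100 × S/N for each mesh, with N equal to 80.

4. I will score the seawater dishes by the same rules, which will show how much loss occurs with handling alone.

5. I will report each solution's mean and the spread among its meshes beside the seawater values, treating the mesh as the replicate.

I do not need volume measurements for this question, because a larva that shrank in the solution is still one larva. I will label the result as survival 24 hours after solution exposure and start on the videos.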